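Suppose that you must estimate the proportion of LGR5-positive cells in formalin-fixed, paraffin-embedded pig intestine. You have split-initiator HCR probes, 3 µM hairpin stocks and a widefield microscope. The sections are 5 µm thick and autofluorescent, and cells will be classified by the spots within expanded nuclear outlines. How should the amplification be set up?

Begin by noticing that a bright background invites driving an amplifier hard, with both a high dose and a long reaction. An amplifier so driven may also produce signal where nothing triggered it, probably because leftover material binds the specimen or reacts spontaneously.

In this case, the tempting choice is a night at the standard 60 nM per hairpin. If pig intestine behaves like human paraffin sections, which needs checking, false spots would enlarge the apparent stem cell population. Stopping early would weaken the true spots too.

The solution is to adjust concentration as well as duration. A tenfold reduction, to 6 nM, reportedly curbs nonspecific amplification in human tissue while permitting classification, though the evidence is thin. Heat each hairpin separately at 95 °C for 90 seconds and cool it for 30 minutes in darkness. Add 1 µL of each to 498 µL of amplification buffer, apply 100 µL per slide, and leave for 12 to 16 hours in the dark at room temperature. Treat adjacent sections with 20 and 60 nM, include no-probe controls throughout, and select the lowest concentration that retains the positive cells at the crypt base.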